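Cytometrists use CD115 to count macrophages from the mouse abdominal cavity. Because apparent dendritic cells there also display this protein, they swell the total unless another marker separates them. Whenever one supposedly exclusive feature defines a population, anything else possessing it is silently included.

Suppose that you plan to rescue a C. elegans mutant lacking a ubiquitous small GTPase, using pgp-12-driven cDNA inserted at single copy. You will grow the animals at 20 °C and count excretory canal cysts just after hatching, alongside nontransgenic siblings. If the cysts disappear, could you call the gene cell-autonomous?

Here one promoter defines the rescued population, so unnoticed expression would be credited to the excretory cell, as dendritic cells are to macrophages. Both pgp-12 and glt-3 reporters mark other tissues in embryos, when canals begin forming. Rescue would therefore be compatible with autonomy but wouldn't demonstrate it. Before using that term:

1. Image your exact promoter fragment's reporter in whole embryos up to hatching.
2. Repeat the rescue with the 785 bp T28H11.8 promoter. It may start too late for lumen initiation, so failure is ambiguous.
3. To test necessity, tag the endogenous protein with the ZF1 degron and drive ZIF-1 from that promoter, confirming loss only in the excretory cell.
4. Include driver-only and tag-only controls. Native ZIF-1 degrades tagged proteins in early somatic cells, so use zif-1(gk117) if yours is needed then.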